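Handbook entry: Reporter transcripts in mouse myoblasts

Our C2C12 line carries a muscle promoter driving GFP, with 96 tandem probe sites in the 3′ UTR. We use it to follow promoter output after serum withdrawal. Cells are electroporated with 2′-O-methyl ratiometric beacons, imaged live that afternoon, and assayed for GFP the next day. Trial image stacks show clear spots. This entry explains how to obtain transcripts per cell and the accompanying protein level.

Each spot arises when many beacons bind one transcript in a cell that is still making and degrading RNA. Although these probes neither recruit RNase H nor obstruct ribosomes, they can raise the target's mRNA and protein, possibly by stabilizing the transcript. Loading for the brightest image can therefore inflate both measurements.

1. Titrate from about 0.05 to 5 µM in the electroporation mixture. Fix at 5 hours and perform single-molecule FISH against the coding region, which labels transcripts independently.

2. Detect spots separately in each channel in three dimensions, then match them. Calculate matched/FISH spots and matched/beacon spots. Only the first reveals missed transcripts.

3. Run two-color FISH on the same transcript to establish achievable agreement. Expect roughly three quarters, since FISH is also imperfect. Find the dose at which beacon detection stops improving.

4. Separately, measure mRNA by quantitative RT-PCR and GFP by flow cytometry, at 24 hours and at your readout time, against cells electroporated without probe. Never skip this step: beacons and FISH can agree well while counting the same inflated pool.

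5. Adopt the lowest plateau dose that leaves expression unchanged, starting around 0.4-0.8 µM. From about 1.6 µM, susceptible lines can express more with no gain in detection. These thresholds rest on little evidence, so let step 4 decide for myoblasts.

6. Count between 30 minutes and 5 hours after loading. By the next day, expect to miss about half the FISH spots.

7. For whole-cell intensities, subtract autofluorescence and calculate signal = reporter − (reference × R), using the beacon's two dye channels. R is the reporter-to-reference ratio of unbound probe under matching imaging conditions. Check against spot counts, because this measure is only semiquantitative.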